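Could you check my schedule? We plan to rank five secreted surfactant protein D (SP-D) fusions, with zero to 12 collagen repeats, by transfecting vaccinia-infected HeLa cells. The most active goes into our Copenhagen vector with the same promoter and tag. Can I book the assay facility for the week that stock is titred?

Your date assumes that a design chosen under one way of making protein will still lead under another. Supernatant activity is roughly amount times potency, and the amount can shift differently for each candidate when the route changes.

You choose from plasmids but produce from the viral genome. If a collagen design wins, you could reach your booking with weak supernatant and no alternative.

Fusions with 12 repeats can top this screen, then express poorly as recombinants and lose clearly to a collagen-free fusion with a flexible linker, despite identical cassettes and cells. Nobody knows why, and the evidence covers one fusion partner. Schedule that collagen-free virus in parallel with the winner. Allow time to infect side by side at matched multiplicity and harvest time, titrate the supernatants and repeat. Book the facility for after that, and bring whichever recombinant gives more activity per volume.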